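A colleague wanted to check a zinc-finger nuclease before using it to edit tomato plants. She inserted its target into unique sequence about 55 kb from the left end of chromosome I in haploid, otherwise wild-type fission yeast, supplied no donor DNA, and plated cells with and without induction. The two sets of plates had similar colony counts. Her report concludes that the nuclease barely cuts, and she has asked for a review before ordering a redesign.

Colony counts report cutting only where a cut kills. Near a dispensable chromosome end, fission yeast can discard the distal fragment and degrade inward, even for roughly 20 kb, until a repeat recombines with a copy at another end. That supplies a new telomere and leaves no target to recut. Nearly every cell can survive, so her conclusion is premature. This rescue is established at only one end, and she should check hers.

She should look for essential genes between target and telomere. If there are none, she should search inward to the first essential gene for repeats shared with chromosome ends. She should then measure cutting in the first hours by quantitative PCR across the site, normalized to an uncut locus, alongside an inactive nuclease. Mapping several survivors by PCR over tens of kilobases inward, and sequencing the junctions, would reveal any replaced ends.

For a killing assay, she should move the target to lys1, confirm that cutting there is lethal, and divide induced by uninduced colony counts, normalized to a no-site control. The redesign can wait.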